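A hasty reader, seeing no scalp response at a modulated tone's central frequency, might declare that the listener's brain does not track the tone. Some healthy people, however, respond detectably only at a flanking frequency, for reasons still uncertain. A negative result says little about cases that the criterion was never shaped to catch.

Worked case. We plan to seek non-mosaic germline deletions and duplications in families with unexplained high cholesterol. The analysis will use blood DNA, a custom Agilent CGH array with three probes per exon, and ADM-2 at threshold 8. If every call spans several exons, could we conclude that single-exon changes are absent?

When all the survivors of a filter share a trait, the filter may have selected it. Here a high score stands in for the central frequency, and it is most easily earned by covering many probes. Real three-probe variants often fall just above 6, while long, shallow artifacts can exceed 8. The conclusion would be unsafe, and carriers could be reported as negative.

Threshold 8 can remove half the true calls with little benefit to precision, so analyse at 6, allowing two-probe intervals. Then require log2 ratios of at least +0.5 for gains, or −0.8 or below for losses, in a third of the probes, and in two of a three-probe call. Inspect uncalled exons too, and confirm candidates by qPCR.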